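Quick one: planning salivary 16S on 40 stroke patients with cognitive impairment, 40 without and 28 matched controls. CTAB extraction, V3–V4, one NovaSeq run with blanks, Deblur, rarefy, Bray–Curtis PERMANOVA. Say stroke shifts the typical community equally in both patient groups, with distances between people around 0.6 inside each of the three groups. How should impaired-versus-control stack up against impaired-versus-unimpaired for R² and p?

Impaired-versus-control should give the larger R² and smaller p, reaching significance if the stroke shift is big enough. Impaired-versus-unimpaired should sit near the chance R² of 1/79, roughly 1.3%, and be nonsignificant about 95% of the time.

The two patient groups share a centroid, so only sampling noise separates them. The comparison with controls adds a real shift to its own chance level of roughly 1.5%. PERMANOVA can also respond to unequal spread, especially with unequal group sizes, but within-group distances are about 0.6 in all three, so that isn't driving anything here. You'd read the pattern as a stroke-associated shift with no detectable further difference linked to cognitive impairment.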